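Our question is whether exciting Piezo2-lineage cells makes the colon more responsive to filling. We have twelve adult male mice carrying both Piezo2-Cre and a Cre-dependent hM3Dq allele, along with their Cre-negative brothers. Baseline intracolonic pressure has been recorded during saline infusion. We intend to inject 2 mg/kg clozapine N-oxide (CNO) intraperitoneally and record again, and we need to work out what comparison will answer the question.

Begin with what produces the signal. Pressure amplitude after injection reflects the animal's baseline, the effects of handling and CNO itself, and the effect of activating hM3Dq. Subtracting baseline removes the first term, so for each mouse, D = amplitude after CNO − amplitude before CNO. Cre-negative mice experience the second term but not the third. The receptor's effect is therefore mean D in Cre-positive mice minus mean D in Cre-negative mice.

This reasoning assumes that the mouse stays well during recording. The cross places hM3Dq throughout the Piezo2 lineage, and in females CNO can then cause labored breathing or death, even at greatly reduced doses or by the intrathecal route. Females need expression confined to colonic afferents from the start.

Every mouse here is male, however, and males of this cross tolerate 1–3 mg/kg. The assumption holds, and the plan can proceed. Give 2 mg/kg, observe the animals as usual, and record within one to two hours under the baseline infusion conditions. Report the difference in mean D with its confidence interval, as a result for males.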